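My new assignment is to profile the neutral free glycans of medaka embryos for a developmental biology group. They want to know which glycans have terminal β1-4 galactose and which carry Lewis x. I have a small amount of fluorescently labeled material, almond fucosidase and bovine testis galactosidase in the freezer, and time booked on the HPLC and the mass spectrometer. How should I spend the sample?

Most people would run both digests, confirm that the controls moved, and call every stationary peak negative. I cannot rely on that alone. Zebrafish egg free glycans believed to end in Galβ1-4Gal hold on to their galactose and α1-3 fucose under these enzymes. That finding is purely descriptive, and I do not know whether it carries over to medaka, but I can check.

My first aliquot goes to LC-MS. Any peak with more hexose than its core and one galactose per antenna require becomes a suspect. Clearly uncapped antennae get the routine treatment.

To save sample, I will look for an authentic glycan with a capped, fucosylated antenna and test each enzyme on that, next to plain Galβ1-4GlcNAc and Lewis x. I will try the normal amount and, speculatively, ten times more. Only MS evidence that the capped antenna itself lost residues will count as success.

Without that evidence, suspects that stay put will go to the group as "resistant, unresolved," and I will reserve the remaining material for MS/MS against standards.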